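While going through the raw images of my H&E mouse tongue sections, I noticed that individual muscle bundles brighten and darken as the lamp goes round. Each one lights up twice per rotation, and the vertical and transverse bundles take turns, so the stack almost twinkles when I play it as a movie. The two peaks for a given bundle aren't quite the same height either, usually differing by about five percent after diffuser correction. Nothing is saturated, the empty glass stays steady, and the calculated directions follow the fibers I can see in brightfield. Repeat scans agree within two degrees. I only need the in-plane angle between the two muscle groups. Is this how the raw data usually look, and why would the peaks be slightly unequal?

Yes, that's just how good raw data look. Fibers scatter light mainly perpendicular to their length, so each bundle brightens twice per rotation, when the lamp is side-on. Your vertical and transverse bundles are roughly at right angles, so they take turns.

A five percent difference between peaks is unremarkable and has a few ordinary causes:

- Bundles rarely lie exactly in the section plane, and a slight tilt can favor one side. This varies from bundle to bundle.
- The lamp's angle of incidence changes a little around the rotation, especially away from the image center. The diffuser corrects brightness, but tissue responds to angle differently, leaving a smooth trend across the field.
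- A peak falling between two lamp positions reads slightly low.

Direction comes from the peak positions, so this small height difference hardly matters. With brightfield agreement and repeats within two degrees, you can go ahead and measure.

Draw regions inside each muscle group, avoiding boundary pixels. Because 0° and 180° are the same orientation, double the angles, take their circular mean and halve it. Then take the difference between groups, subtracting it from 180° if it exceeds 90°. Keep the cutting plane consistent between animals, since oblique sections change the apparent angle.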